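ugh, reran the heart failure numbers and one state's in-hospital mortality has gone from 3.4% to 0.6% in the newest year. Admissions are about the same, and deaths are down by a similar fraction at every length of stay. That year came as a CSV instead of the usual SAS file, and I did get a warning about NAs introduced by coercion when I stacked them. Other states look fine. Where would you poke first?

I'd start with the discharge status or died column. Most likely the CSV codes most deaths in a form that became NA on conversion, and your code counts those as survivors. That fits steady admissions and an even loss across lengths of stay.

Reread it with everything as text, using read.csv(file, colClasses = "character"), and run table(x, useNA = "always") on the raw status. Compare that with the converted values and last year's codes.

- If values such as "Expired" or "20A" turn into NA, map them explicitly before stacking. Check whether na.rm = TRUE or %in% has been hiding them.
- If status converts cleanly, the warning came from another column and the codes may have changed. Check the new dictionary, since death might be 20 in one scheme and 1 in another, or be split across several codes.
- If status contains dates or diagnoses, stray commas or quotes have shifted columns. Reimport with readr and look at problems().

About a sixth of the deaths survived, so split by hospital and month. If they cluster, you probably have mixed coding by submitter or a midyear switch.

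If the raw file really holds only 0.6% deaths, ask the supplier for death totals or a SAS export, and hold that state's year back meanwhile. Once it's fixed, make the import stop on any unmapped status code.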